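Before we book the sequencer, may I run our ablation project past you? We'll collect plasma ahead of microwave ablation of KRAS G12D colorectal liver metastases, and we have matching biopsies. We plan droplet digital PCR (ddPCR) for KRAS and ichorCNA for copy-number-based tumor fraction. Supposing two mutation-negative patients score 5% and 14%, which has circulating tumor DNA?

Establish your ichorCNA floor before calling either. Run known low-burden patient plasma and healthy plasma excluded from your reference panel, and see whether scores stop falling as ddPCR fractions decline. Some datasets flatten around 5%, while many don't. Values on a plateau are unquantifiable, and zero never excludes tumor.

In your cancer setting, some ddPCR negatives do exceed 5%, and I suspect missed tumor DNA. For whichever sample clearly exceeds your floor, seek the biopsy's copy number pattern or another tumor mutation. Treat a match as supporting tumor DNA, and otherwise report "unresolved."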